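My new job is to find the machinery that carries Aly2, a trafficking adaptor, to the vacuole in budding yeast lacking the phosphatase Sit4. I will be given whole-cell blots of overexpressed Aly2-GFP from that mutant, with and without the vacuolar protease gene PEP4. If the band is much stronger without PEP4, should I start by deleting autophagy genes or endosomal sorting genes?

Both choices assume a delivery that my blots cannot show. In this very mutant, losing PEP4 strongly raises overexpressed Aly2-GFP, yet the protein returns in the cytoplasm and no GFP collects in vacuoles. I could spend months hunting an undemonstrated route.

I will first examine individual wild-type and Sit4-deficient cells, each with and without PEP4, using the vacuole dye CMAC. Only vacuolar GFP, backed by Pep4-dependent release of free GFP on a blot, would justify either deletion series. Until then, I am leaving the degradation site open and postponing the strain building.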